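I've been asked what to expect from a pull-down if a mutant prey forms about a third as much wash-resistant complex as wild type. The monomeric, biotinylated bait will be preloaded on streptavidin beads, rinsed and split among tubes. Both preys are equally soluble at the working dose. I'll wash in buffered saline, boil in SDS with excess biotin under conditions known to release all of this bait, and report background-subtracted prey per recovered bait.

A precipitating mutant would be most people's first worry, but solubility is matched here.

I'm more interested in using one binding partner to correct the other. If both rise together, their quotient conceals some of the rise. That can happen with His-tagged bait in imidazole washes, where bound prey can save bait from being lost and so narrow the apparent gap between variants.

But there has to be a loss to prevent. My bait is captured before it meets prey, and biotin essentially stays on streptavidin through saline washes. Differences in its band should reflect bead handling and loading, which affect bound prey equally.

I'll divide by recovered bait as planned, and expect the mutant to score about a third of wild type.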